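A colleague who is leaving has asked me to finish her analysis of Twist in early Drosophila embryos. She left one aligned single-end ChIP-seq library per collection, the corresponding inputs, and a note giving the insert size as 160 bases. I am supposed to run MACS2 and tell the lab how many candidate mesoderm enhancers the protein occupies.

My count could depend heavily on the input. MACS2 uses it for local background, and wherever it underestimates that background, noise can pass as binding. I'll make otherwise identical calls with and without it, fixing `--nomodel --extsize 160`. Support for this concern is limited, so the extra peaks must settle it. I'll compare their summits with flanking ChIP coverage and their Twist motif frequency with matched random DNA. Convincing extras mean I keep the input. Flat, motif-poor extras mean I report the no-control set, minus sites where input also piles up.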